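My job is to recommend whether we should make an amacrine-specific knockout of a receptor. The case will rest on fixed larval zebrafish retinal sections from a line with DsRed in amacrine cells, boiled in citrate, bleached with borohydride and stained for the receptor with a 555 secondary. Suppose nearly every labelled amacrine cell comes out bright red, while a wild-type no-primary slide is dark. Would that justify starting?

I could get exactly that picture with no receptor in those cells. DsRed can persist through both treatments in fixed zebrafish retina, and ordinary imaging lumps it together with the 555 dye. The dark control would not help, since that fish never had DsRed.

I cannot declare the staining false either. Survival is not the same in every lab, so I need to know what our line does. I would image unstained transgenic sections, put them through our exact boil and bleach, and image them again at the receptor exposure, next to a treated non-transgenic sibling. I also want a no-primary slide from the DsRed line.

If both transgenic controls sit at sibling background, I can attribute the red signal to the antibody, subject to the usual specificity checks. If they glow, some or all of it could be reporter. I would then restain fresh sections in far-red and use DsRed to identify the cells.

On the red images alone, I would recommend holding off on the knockout.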